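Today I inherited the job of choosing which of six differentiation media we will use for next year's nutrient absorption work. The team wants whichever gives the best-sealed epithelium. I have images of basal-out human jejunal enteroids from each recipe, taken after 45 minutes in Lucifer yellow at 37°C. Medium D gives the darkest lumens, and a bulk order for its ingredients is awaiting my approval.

Before I sign, I need to know why those lumens are dark. Differentiated basal-out enteroids can pump Lucifer yellow inward, probably using apical BCRP, and sound junctions trap it there. Medium D might therefore produce leaky cells or weak transport. Ranking by darkness could eliminate our best recipe.

I'll load fresh cultures with 100 µM dye at 37°C until the signal plateaus, trying 30 minutes first. Then I'll track about 40 enteroids per recipe for 90 minutes in calcium-containing medium, dividing each lumen-to-bath ratio by its value at the end of loading. Finally, I'll add EDTA beyond the medium's divalent cation content and look for a sharp fall 30 minutes later.

My ranking will use the fraction that load, retain and release, with the pass mark set between untreated and EDTA controls. Because media could change pump expression, I also want a bath washout and parallel loading with the BCRP inhibitor Ko143.

Support for this comes from one donor line, and findings elsewhere are mixed. The order can wait until I've checked accumulation in ours.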